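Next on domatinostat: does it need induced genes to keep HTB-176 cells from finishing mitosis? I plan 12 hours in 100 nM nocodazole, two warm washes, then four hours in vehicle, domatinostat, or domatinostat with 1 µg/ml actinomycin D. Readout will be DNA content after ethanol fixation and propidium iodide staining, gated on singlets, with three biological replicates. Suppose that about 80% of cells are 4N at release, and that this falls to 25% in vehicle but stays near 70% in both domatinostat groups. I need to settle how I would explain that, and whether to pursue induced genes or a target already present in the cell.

It helps to follow the cells first. Each division turns one 4N event into two 2N events, so falling from 80% to 25% means that roughly 44 of every 100 starting cells divided. Staying at 70% means that only about six did. The vehicle result shows that the washout works and that the cells can recover, so domatinostat is preventing most of the available divisions.

One concern is that a 4N cell could still be in mitosis, or could have slipped out without dividing. Propidium iodide counts both alike, and actinomycin might shift the balance between them. That limits what you can call the arrested state, but either way the cells have failed to divide. Selective death is an unlikely explanation, since most of the new daughters would have to vanish within four hours.

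The other concern is that actinomycin might hold cells at 4N itself, concealing a rescue. It could retain stragglers still in G2, but cells already in prometaphase have the machinery they need and generally divide without new RNA. To mislead you, it would have to block nearly all the cells that divide in vehicle, which is unlikely. An actinomycin-only arm would check this cheaply. At 1 µg/ml it should also suppress transcription quickly, and condensed mitotic chromosomes are largely silent anyway. There is little opportunity for an induced gene product to appear in the hour or two before the cells would normally divide.

I would read the result as showing that domatinostat blocks completion of division without needing newly induced genes, and pursue a target already present. Tubulin and spindle reassembly are the first places to look, although these data do not identify the target or exclude acetylation of an existing protein. Staining for tubulin and phospho-histone H3 after release would show whether spindles reform and whether the cells remain mitotic.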